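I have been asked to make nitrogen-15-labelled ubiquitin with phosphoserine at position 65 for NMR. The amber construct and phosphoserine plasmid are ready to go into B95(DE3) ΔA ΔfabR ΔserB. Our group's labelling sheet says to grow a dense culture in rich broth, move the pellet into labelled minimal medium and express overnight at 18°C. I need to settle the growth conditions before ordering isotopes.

This host lacks release factor 1, so our sheet is risky. Ordinary tRNAs can misread the amber codon, giving a healthy yield with up to 90% lacking phosphate. I will instead dilute an overnight starter 1:100 straight into complete labelled medium, such as Celtone complete. Without concentrating the cells, I will add 1 mM IPTG at OD600 0.6–0.8 and express at 37°C. Roughly 80–90% phosphorylation is a reasonable hope, but evidence across sites is thin. Before ordering, I will check an unlabelled pilot on Phos-tag beside ordinary ubiquitin.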